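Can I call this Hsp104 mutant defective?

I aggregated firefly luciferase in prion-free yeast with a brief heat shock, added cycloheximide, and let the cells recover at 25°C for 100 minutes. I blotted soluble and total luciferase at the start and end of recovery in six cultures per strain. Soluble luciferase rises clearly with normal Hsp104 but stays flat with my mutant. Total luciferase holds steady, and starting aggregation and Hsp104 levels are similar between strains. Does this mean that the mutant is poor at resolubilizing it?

**Best answer:** Yes, the straightforward reading is right here.

A flat soluble signal can mislead when aggregates keep consuming the soluble pool after translation stops. That happens with weak [PSI+], where amyloid ends capture Sup35 monomer. The control then declines, and a mutant that holds steady may be releasing extra protein. In that setting, you would judge it against the decline and check that inhibiting Hsp104 brings the decline back.

Your aggregates, however, are heat-denatured luciferase in cells recovering at 25°C. They do not template the conversion of folded luciferase, and the heat that drove aggregation is gone. There is no comparable drain for hidden release to offset, so recovery should appear as a rise, just as it does in your control.

Calculate the fraction recovered for each culture as (soluble after − soluble before) / (total before − soluble before). Compare the strains and report the difference with a confidence interval. With starting aggregation and Hsp104 levels matched, and total luciferase stable, you can report that the mutant is impaired in resolubilizing luciferase under these conditions.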